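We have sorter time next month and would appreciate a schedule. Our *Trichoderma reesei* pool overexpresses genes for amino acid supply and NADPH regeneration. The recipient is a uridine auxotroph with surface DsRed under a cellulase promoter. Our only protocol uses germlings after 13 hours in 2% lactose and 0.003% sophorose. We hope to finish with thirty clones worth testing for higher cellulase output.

Start four days before your booking so that you can sort protoplasts from heavily secreting mycelium. At 13 hours, metabolic supply probably isn't limiting yet, and improved clones can be indistinguishable from the recipient.

Give pool and parent 24 hours at 28 °C in minimal medium with 2% glucose. Pass one-tenth volume into minimal medium with 2% microcrystalline cellulose for 72 hours at 160 rpm. On sorting day, treat the hyphae at 30 °C with 10 mg/mL lysing enzymes and 1 mg/mL cellulase in buffer containing about 1 M sorbitol. Losing the wall still leaves workable DsRed fluorescence.

Filter, then sort at low pressure from the tail above the parent. Around two-thirds will die, so deposit about ninety cells individually into glucose minimal medium with 1 M sorbitol. Allow 96 hours for regeneration before sporulating them.

The harvest time has not been optimized, so keep spare flasks for a later attempt. Brightness alone does not establish secretion. Check day-five endoglucanase per unit of mycelial protein against a marker-matched parent, since your auxotroph may underproduce.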